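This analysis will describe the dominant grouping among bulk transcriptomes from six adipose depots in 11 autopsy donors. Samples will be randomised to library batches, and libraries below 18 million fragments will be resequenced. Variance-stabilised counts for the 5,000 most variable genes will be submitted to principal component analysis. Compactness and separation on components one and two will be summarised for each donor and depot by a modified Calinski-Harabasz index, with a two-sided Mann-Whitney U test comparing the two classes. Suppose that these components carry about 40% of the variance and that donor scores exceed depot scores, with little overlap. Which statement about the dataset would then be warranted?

I first want to know whether donors and depots are being scored on equal terms. They use the same samples and coordinates, but there are 11 donor groups of six and six depot groups of 11. Smaller groups have centroids that wander further by chance, so a size effect need not cancel. Depending on how the index was modified, I would roughly estimate up to a twofold advantage for donors. Chance scores in two dimensions would be widely scattered, however, so that alone should leave considerable overlap. Near-complete separation is hard to explain that way. Label permutations would calibrate it, and would also help because the scores share samples, making the Mann-Whitney P value approximate.

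Next I wonder whether choosing the 5,000 most variable genes decides the outcome. A narrow panel of developmental genes could favour depots, and one of sex-linked genes could favour donors. This filter is broad and ignores both labels, though, and the leading components of variance-stabilised data are driven by high-variance genes anyway. Adding the quieter genes is unlikely to reverse a clear result. Immune or blood transcripts are also legitimately part of a bulk transcriptome.

Finally, donors differ in their circumstances of death and postmortem delay as well as their biology. That could contribute substantially, and would matter if I were attributing the pattern to stable differences in life. The aim here is only to describe the grouping, and randomised batches and adequate depth make a library artefact unlikely.

I would therefore state that, in this autopsy dataset, samples group more strongly by donor than by depot on the first two principal components of the 5,000 most variable genes, which carry about 40% of their variance. Donor is the dominant grouping on those axes. This leaves its cause open and allows for depot differences in the remaining components.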